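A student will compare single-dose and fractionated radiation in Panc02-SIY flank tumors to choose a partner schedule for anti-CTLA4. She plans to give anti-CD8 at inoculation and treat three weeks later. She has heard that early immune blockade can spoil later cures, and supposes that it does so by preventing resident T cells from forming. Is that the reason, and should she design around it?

**1. Is the effect real?**

Yes, in some models. Radiation plus anti-CTLA4 loses its cures after trafficking or CD40L blockade at implantation, and after anti-CD8 if treatment begins while counts remain low. With trafficking blockade, even complete recovery in blood does not restore them. Failure at her three-week start has not been established.

**2. Is her explanation right?**

It may be. CD40L blockade removes tumor-specific CD8 cells carrying the residency marker CD103 while leaving antigen-specific numbers apparently normal. That does not show that their loss causes the failure, or that anti-CD8 acts likewise. The infiltrate returning after anti-CD8 keeps some function: one high radiation dose increases its interferon gamma and controls growth.

**3. Should she plan around it?**

Yes, or she might dismiss a useful schedule. She should deplete only if take requires it. A single 200 µg intraperitoneal dose makes one such pancreatic line engraft dependably, with CD8 cells back around week three, and she should verify both against isotype. She should then run each combination in undepleted mice with comparable tumors too, stain both groups' tumor-specific CD8 infiltrates for CD103, and choose her schedule with those controls in hand.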